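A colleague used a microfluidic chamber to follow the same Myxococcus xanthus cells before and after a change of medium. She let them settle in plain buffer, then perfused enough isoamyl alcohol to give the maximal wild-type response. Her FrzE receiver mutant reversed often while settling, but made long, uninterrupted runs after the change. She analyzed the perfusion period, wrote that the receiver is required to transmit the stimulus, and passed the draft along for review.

The frequent reversals during settling are the telling observation. These cells can switch, and they stopped when stimulation became strong. The FrzE receiver acts as a brake, and losing it under heavy stimulation can shut reversals down, probably because the signal becomes excessive. A single large step skips the range in which the mutant outpaces wild type, making an inhibitor appear essential for activation.

She should score the buffer period and then run graded doses through separate channels, from zero through the wild-type plateau, alongside a kinase null. Doses should cluster around half the plateau concentration. The crossover must be located in this device, since delivery and surface conditions may shift it. Requiring a FrzS pole switch will keep slips from being counted.

The deciding experiment is to repeat the large step after deleting the amplifier FrzZ from the mutant, with the FrzZ single mutant for comparison. Her transmission defect predicts no improvement, while over-signaling predicts a return to moderate reversal rates. Pairing the receiver mutation with hyperactive FrzCD in plain buffer would address alcohol toxicity. The draft's conclusion should wait for these results.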